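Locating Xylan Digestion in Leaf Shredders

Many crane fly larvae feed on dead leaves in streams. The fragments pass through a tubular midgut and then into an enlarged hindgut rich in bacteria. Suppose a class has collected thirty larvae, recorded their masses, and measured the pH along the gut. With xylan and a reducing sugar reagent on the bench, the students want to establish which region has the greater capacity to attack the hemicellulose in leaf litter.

An enzyme must reach a leaf fragment to attack it. Because the peritrophic membrane keeps fragments away from the midgut epithelium, an extract of the entire segment may credit the midgut with much activity that the solid food never meets. The fair comparison is between gut contents.

1. Open each region and any peritrophic membrane in its own dish, in about 100 µL of cold buffer matching its luminal pH.
2. Gently flush out the contents, saving every fragment. Tube the unscraped wall separately.
3. Disrupt each sample, centrifuge at 20,000 × g for 10 minutes at 4°C, and save the supernatant.
4. Wash the pellet with protease inhibitors, extract with mild detergent for 10 minutes on ice, and clarify.
5. Assay both extracts against blanks at the regional pH.

Activity per gram is (µmol sugar/minute) × (extract volume/assayed volume)/larval mass. Add the two extracts, rank regions by their contents, and list walls separately.

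Insects differ in how much activity the wall holds, so the class must measure this before concluding that entire segments would have misled them.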